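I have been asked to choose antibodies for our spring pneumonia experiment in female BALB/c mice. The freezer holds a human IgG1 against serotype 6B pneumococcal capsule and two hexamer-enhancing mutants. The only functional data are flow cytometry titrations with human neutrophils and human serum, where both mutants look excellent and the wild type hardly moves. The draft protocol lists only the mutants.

I cannot write off the wild type yet. With mouse complement it might drive phagocytosis and protect, so these human curves could inflate the mutants' lead.

I will rerun all three with human neutrophils in 2.5% BALB/c serum, which should be enough, pairing each with heat-inactivated mouse serum (56°C, 30 minutes). I will select from those raw curves and expect a smaller benefit if the gap narrows.

Because the supporting evidence is limited to one antibody family, I will check by giving mice the wild type at matched and tripled doses.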